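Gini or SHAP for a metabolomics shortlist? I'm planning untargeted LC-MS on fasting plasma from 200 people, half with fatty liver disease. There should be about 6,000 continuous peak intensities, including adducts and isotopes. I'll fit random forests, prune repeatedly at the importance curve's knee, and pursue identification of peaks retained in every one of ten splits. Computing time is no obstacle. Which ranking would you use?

Look at what your last filter rewards. A unanimity rule favors whatever is scored consistently, and it is harsh on small fluctuations. For illustration, something with an independent 80% chance of passing each time passes ten times only about 11% of the time.

Your adducts and isotope peaks carry overlapping information, so different splits may favor different peaks from one compound. Every model could classify well while no peak from that compound makes the final list, and you'd never try to identify it.

I'd start with averaged Gini. With correlated microbiome features it can preserve a consensus where SHAP preserves none, even though their accuracies are alike. That doesn't follow from theory, findings differ between labs, and it may not transfer to LC-MS. Check by tallying how often each peak is chosen under each metric, using the same partitions. Greater repeatability won't prove that the markers are truer.

In each training set, grow 20 forests with separate seeds and validation subsets, average the normalized `feature_importances_`, and then find the knee. Store the survivors and AUC for up to five rounds. If patients are easy to tell from controls, later rounds can throw away informative peaks at no cost in accuracy, so go back to earlier lists when the winning one is tiny.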